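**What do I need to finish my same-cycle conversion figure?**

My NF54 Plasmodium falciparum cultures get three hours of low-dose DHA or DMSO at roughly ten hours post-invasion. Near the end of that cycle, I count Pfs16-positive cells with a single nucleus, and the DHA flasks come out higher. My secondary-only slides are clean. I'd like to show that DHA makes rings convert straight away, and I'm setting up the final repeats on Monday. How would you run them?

**Best answer:** Above all, keep the flasks until day 4 and count cells that have unmistakably become gametocytes. After rings meet DHA, Pfs16 positivity can go up in that cycle without any more gametocytes turning up. The drug may simply activate some gametocyte genes. Your DMSO and secondary-only controls can't exclude that, and an arrested asexual parasite may have one nucleus too.

First choose a dose that most parasites survive, checking it in a parallel flask with no growth block. Rates become untrustworthy when killing is heavy.

On Monday, day 0, pulse, wash and add N-acetylglucosamine to prevent asexual multiplication. Heparin should also work.

On Tuesday, before any schizonts burst, read total parasitaemia for DHA and DMSO separately. Take your staining aliquots from these same flasks and add ML10 to the aliquots. That prevents egress, letting you score Pfs16 among all parasites at around 48 hours.

On Friday, roughly 96 hours post-invasion, count gametocytes per red cell by Giemsa. Include obvious D-shaped and elongated forms, and skip anything round and debatable. Your percentage conversion is 100 × Friday's gametocytaemia / Tuesday's parasitaemia. Show the gametocytaemia itself too, because losing parasites from the denominator can push the percentage up.

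Smear both arms again later in case DHA slowed development. Late smears also miss gametocytes that died, so an early reporter such as gexp02 is useful if you can get one.

Finally, put the DHA/DMSO ratios for your readouts side by side. If morphology or the independent reporter rises, you can claim increased conversion. If only the antibody count does, write "increased Pfs16 positivity without demonstrated conversion".

Support for this discrepancy is still slim, and its typical size isn't known, so your paired counts are the test for your line. A flat result wouldn't tell you about other stages or the next cycle, and Pfs16 is still sensible for next-cycle measurements.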